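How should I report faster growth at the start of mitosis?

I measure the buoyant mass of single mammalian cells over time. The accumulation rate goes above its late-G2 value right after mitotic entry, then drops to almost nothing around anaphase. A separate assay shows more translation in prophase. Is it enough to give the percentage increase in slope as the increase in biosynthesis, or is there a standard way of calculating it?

Your rise begins exactly when animal cells start their mitotic swelling. Solutes entering with the water, possibly ions, can add enough mass to produce it, and that can happen alongside a real increase in translation.

Before reporting biosynthesis, rerun with vehicle and with the swelling inhibitor EIPA. Use 10 µM as a first dose, given one to four hours ahead of mitosis and never washed out. Density or volume should confirm that it works, and G2 growth should be unaffected. Fit 30 minutes before entry and 15 after, normalise each slope to its window's mean mass, and compare the after-to-before ratios between treatments.

Repeat your translation assay under both conditions too, because a drug that reduced synthesis would also remove the rise. If translation holds and the excess goes, label it swelling-associated. If both fall, you can't tell. An excess that persists without swelling is more plausibly biosynthetic. Expect the anaphase pause to stay.

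The evidence is slim, and EIPA also changes pH and macropinocytosis. Cell stocks differ, so don't substitute a fixed percentage correction.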